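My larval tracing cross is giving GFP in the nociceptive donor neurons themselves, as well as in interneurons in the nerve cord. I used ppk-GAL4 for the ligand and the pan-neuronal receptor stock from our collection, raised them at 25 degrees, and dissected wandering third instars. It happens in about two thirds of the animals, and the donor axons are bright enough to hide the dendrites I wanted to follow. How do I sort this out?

Most likely your donors are activating their own reporter. A pan-neuronal receptor is also expressed in ppk neurons, whose terminals contact one another, so the interneuron labeling may still be sound.

Check the full genotypes, then dissect about ten larvae lacking only the receptor, and ten lacking only the ligand.

1. If donor GFP needs both components, it is activation within or between donors. Silence the reporter there with UAS-GFP RNAi, or UAS-QS for a QF readout. Avoid GAL80, which would shut off your ligand.
2. If it persists without the receptor, ppk-GAL4 is probably driving GFP directly. Remove any UAS-GFP marker in the stocks. If the receptor itself releases GAL4, switch to ppk-LexA and a LexAop ligand.
3. If it needs the receptor but not the ligand, the receptor is leaky. Try a weaker insertion or a less sensitive reporter.

The two thirds could reflect variable activation or segregating chromosomes. Use Tb or fluorescent balancers, since Cy and Sb cannot be scored in larvae.

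Meanwhile, add a red membrane marker to the donors and mask their axons in your stacks, although this will lose the most closely apposed dendrites. If those remain hidden, use a FLP-out reporter to label cells sparsely and choose segments where the donors are dark.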